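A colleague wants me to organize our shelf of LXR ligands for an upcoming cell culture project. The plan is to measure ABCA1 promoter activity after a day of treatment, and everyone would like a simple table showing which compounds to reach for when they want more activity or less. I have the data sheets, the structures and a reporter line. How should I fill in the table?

Most people would copy the data-sheet labels and put lookalike molecules together. That would misfile BE1218, which partially activates the ABCA1 reporter in CCF-STTG1 cells although GSK2033 and SR9238, with the same scaffold and inverse agonist label, suppress it. I need a dose curve for every bottle, in our line and our medium, scored as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). SRC1 recruitment to LXRβ can go in a supporting column. I'll enter positive scores under "more" and negative scores under "less", and write the culture conditions across the top.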